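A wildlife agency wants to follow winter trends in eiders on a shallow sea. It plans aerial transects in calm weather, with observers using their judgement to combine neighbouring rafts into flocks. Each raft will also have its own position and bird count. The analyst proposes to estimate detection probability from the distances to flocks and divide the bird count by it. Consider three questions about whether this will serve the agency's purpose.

Flock records arise in two stages: an observer sees some rafts, then decides which belong together. The number of flocks depends on both.

**1. Would a shortage of distant flocks show that birds were being overlooked?**

It would not be enough. Six rafts contain the same birds whether they are entered as one flock or three. In aerial counts of juvenile southern bluefin tuna, distant sightings are scarcer but bigger, and the summed schools and biomass remain about constant for several miles. Should eider records do likewise, the analyst could be compensating for birds already counted. Dividing by a spurious probability of 0.5 would double the figure.

**2. What should the analyst examine first?**

The deciding evidence is the total number of rafts and of birds at each distance, since neither depends on how flocks are defined. Plot both in bands of equal width, placing each raft by its own position. Add plots of flock numbers and rafts per flock, and obtain intervals by bootstrapping transects. Ask whether those intervals exclude a decline large enough to matter.

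**3. How should the plots determine the analysis?**

Falling totals call for a narrower strip or a detection model. Steady totals with falling flock numbers make a strip transect a reasonable first choice, without implying that it beats distance sampling for accuracy. Take the half-width w from the steady range and divide the birds counted by 2wL, where L is the distance flown.

Apply the same edge rule every winter, for example admitting an entire flock if any raft lies within the strip. Check that the proportion of birds admitted from outside remains similar, and that halving the width preserves the trend. The fraction of eiders seen cannot be read from steady totals, so if these checks pass, the agency should publish the strip result as a relative index.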